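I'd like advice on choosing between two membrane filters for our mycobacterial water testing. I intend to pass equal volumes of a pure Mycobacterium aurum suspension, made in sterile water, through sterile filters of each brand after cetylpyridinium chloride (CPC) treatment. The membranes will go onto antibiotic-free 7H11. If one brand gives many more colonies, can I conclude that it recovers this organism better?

Count every colony on replicate membranes and compare the means. Staining, identifying and adjusting by the mycobacterial fraction belong to samples with unknown inhabitants. In one chloraminated supply, for instance, CPC and antibiotic-free agar leave over nine-tenths of first-draw isolates from the highest-count taps unconfirmed as mycobacteria by MALDI-TOF mass spectrometry. You are putting a single known mycobacterium into sterile water, so more colonies do mean better recovery. Use one well-mixed suspension for both brands, and choose the filter with consistently higher counts.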